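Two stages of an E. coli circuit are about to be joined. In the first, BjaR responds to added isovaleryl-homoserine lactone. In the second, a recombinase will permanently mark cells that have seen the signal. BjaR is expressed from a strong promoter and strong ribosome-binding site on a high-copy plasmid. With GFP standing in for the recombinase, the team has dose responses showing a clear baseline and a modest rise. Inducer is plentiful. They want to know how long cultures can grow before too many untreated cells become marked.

Cut BjaR translation about a hundredfold before estimating that time, once a bjaR knockout confirms that the baseline depends on it. If the baseline survives the knockout, fix the reporter promoter or readthrough instead.

The reason follows from how marks accumulate. At a constant unwanted switching rate k, the marked fraction is 1 − exp(−kt). Leak drives k, so extrapolating from the present circuit would build an avoidable defect into the schedule.

In a simple model, let x be activator abundance relative to the amount needed for half occupancy, and let ε be the small fraction active without ligand. Baseline follows εx/(1 + εx), while the plateau follows x/(1 + x). When x is enormous, lowering it cuts baseline while barely changing induced occupancy. Induced output can even rise, possibly because resources are freed, although that explanation is untested. The price is that a larger fraction of the remaining activator must bind ligand, so the half-maximal concentration, EC50, rises.

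This leads to four steps.

1. Give bjaR BBa_B0033, nominally 1% of BBa_B0034. Compare it with the original and a weaker version with an inefficient start codon. Keep GFP translation strong and constant.
2. Fit full dose responses of background-corrected fluorescence per optical density to S = b + (a − b)c^h/(EC50^h + c^h), where c is dose and h is the Hill coefficient. Inspect baseline b and plateau a separately, and check b against autofluorescence.
3. Choose the highest S(c)/b at the working dose, keeping c ≥ EC50 × 19^(1/h) for 95% response. Stop weakening when that fails or the ratio levels off.
4. Install the recombinase and measure k without inducer. For a tolerable marked fraction p, the allowed time is −ln(1 − p)/k.

Leak may fall nearly tenfold, but the evidence is narrow, and switching need not scale with GFP, so the last measurement is essential.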